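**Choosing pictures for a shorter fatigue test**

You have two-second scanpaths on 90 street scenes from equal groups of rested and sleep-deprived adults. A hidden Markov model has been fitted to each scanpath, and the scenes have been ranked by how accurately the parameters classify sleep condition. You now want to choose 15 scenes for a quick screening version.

**Check first:** Establish that there is a dependable signal to preserve. Your ranking reflects one random initialization of the models. Individual scenes can swing widely on refitting, and even the overall average can gain or lose significance. Permuting labels on the existing fits cannot expose either change.

**Procedure:** Specify at least ten seeds, then regenerate all models under each with matching state number and order. Cross-validate every scene on the first principal component, estimating pooled scaling, the component and the classifier from training data only. Repeat with about 2,000 participant-level label shuffles. If these average well over 50%, trace possible leakage before continuing. Report each seed's mean, median, chance level and p-value.

**Decision:** If significance depends on the seed, the signal is fragile and a shortlist is premature. Examine fixation counts and durations as alternatives. If it holds, rank scenes by accuracy averaged across seeds and validate the shortlist in new people. Never keep each scene's best run, because that can make noise look like a useful test.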